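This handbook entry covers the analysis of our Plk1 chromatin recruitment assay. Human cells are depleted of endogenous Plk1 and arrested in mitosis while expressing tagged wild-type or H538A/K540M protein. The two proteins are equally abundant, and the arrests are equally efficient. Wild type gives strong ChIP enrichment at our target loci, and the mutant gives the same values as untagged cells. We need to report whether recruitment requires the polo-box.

Phosphate-pincer mutants can mislead when they leave substantial signal, as happens with yeast Cdc5 at cohesin sites. The remainder may still be docking, and a mutation in the peptide-binding cleft is needed to find out. Here the pincer mutant is already at background, so the standard interpretation applies.

1. Express each measurement as ChIP/input to correct for differences in starting chromatin.
2. Calculate (mutant − untagged)/(wild type − untagged) for each locus. Subtracting the untagged value removes nonspecific recovery.
3. Report the spread across independent cultures, because it limits how small a remainder you could have detected.
4. Show the protein blot and arrest measurements alongside the ChIP, since they exclude low expression and cell-cycle differences as explanations.
5. Conclude that detectable recruitment at these loci requires a functional polo-box. An additional cleft allele is unnecessary, because there is no signal left for it to remove.

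Naming the docking partner and its priming sites is a separate claim, which needs mutations in that partner.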